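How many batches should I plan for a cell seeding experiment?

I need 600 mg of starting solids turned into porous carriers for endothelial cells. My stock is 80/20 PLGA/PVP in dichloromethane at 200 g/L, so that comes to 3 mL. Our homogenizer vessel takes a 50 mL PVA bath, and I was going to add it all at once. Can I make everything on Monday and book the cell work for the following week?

Plan three batches, each with 1 mL of stock in 50 mL. Adding everything together gives 6% oil to water, which will probably leave your cells with nearly poreless carriers. This blend develops micron-scale pores around 2–2.5% v/v and largely loses them from 3% upward. Don't divide it further to get under dichloromethane saturation, about 1–1.5%, since pores at 1% are submicron. The optimum is only thinly documented and may shift with your equipment, so check 1.5%, 2%, 2.5% and 3% by SEM before you book the cells.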